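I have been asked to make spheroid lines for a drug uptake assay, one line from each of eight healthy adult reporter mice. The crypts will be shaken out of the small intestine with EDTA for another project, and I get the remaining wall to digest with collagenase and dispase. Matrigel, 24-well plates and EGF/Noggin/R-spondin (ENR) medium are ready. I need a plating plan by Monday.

I need every mouse, and mixing this digest into Matrigel would probably lose about two in three. These cells should attach before being covered. I'll set 150–200 µL Matrigel per well, add washed cells in 250 µL liquid ENR, and wait one hour at 37°C. Then I'll remove the liquid, cover with 100–150 µL gel, let it set, and add ENR with 10 µM Y-27632. An underlay beneath gel-suspended cells would skip that attachment. The evidence comes from one laboratory, so I'll plate some of my first digest in domes for comparison.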